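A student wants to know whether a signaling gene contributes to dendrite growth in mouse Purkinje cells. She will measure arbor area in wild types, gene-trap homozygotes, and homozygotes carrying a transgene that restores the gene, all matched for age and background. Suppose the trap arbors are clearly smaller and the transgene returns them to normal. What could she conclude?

**1. When can a trap give the wrong impression?**

It can mislead when normal-looking cells are taken not to need the gene. Retinal OFF starburst cells appear unaffected in the Sema6a trap but are stunted by deletion.

**2. Does her reasoning depend on unaffected cells?**

No. She would have a clear defect that restoring the gene corrects. Even partial loss is enough to show a contribution.

**3. Does she need another allele?**

No. She should keep the trap, present the three groups, and conclude that the gene contributes to Purkinje dendrite growth.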